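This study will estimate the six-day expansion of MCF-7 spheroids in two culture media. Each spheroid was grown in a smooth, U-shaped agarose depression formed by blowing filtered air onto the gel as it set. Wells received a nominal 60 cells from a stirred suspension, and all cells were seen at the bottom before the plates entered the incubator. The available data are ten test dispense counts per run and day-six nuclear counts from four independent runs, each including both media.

The mean delivered count in each run will serve as the starting number. That choice can overstate the baseline when removal of a solid mold leaves rough agarose walls that strand cells. These wells were shaped by air, and settling was complete, so no adjustment will be made.

For each medium and run, expansion will equal the mean final nuclear count divided by the mean delivered count. Media will be compared using the within-run differences in log expansion, reported as a mean with a 95% confidence interval.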